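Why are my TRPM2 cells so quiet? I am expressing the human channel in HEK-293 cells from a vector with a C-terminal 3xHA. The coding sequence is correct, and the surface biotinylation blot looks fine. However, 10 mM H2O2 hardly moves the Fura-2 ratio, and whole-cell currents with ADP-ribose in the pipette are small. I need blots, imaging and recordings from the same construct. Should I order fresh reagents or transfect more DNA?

Put a stop codon immediately after the first HA repeat. The triple tag is the likely culprit: at this end of human TRPM2 it all but removes peroxide responses and greatly weakens ADP-ribose currents, whereas a single copy brings function largely back. Your blot cannot reveal this because the impaired channel still gets to the plasma membrane. More DNA would only make more of the same protein.

You can mutate your existing plasmid, or reamplify the insert with a reverse primer encoding one HA and a stop ahead of the cloning site. Either way, sequence it to make sure that the epitope is in frame and all remaining repeats fall after the stop. Adding a flexible linker to the triple tag is an untested fix.

Next, image new-construct, untagged and mock cells side by side. Patch each group with 0.2 and 0.6 mM ADP-ribose at matched pipette calcium, dividing peak current by capacitance. Keep that untagged control, as exact equivalence has not been shown. Finally, redo the surface blot, and load more protein if one epitope gives a weak signal.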